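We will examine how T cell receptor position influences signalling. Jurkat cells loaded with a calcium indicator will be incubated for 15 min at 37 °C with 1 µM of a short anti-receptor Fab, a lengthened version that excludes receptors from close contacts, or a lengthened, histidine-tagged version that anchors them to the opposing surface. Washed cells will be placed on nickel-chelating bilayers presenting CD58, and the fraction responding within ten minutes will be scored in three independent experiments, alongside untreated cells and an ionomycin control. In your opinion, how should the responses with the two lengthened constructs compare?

Your readout begins with Fab on the receptor, so I would follow that first. At 1 µM, a good Fab should occupy most receptors, and washing removes free material that could coat the bilayer. Some will dissociate or be internalised, but a tight, monovalent binder should mostly remain over ten minutes. Any uncovered receptors could enter contacts, making suppression incomplete without reversing the comparison.

At the bilayer, CD58 binds CD2 and creates close contacts depleted of CD45. The untagged long construct leaves its receptors outside, where phosphorylation is readily reversed. The tagged construct binds nickel and holds receptors at the surface. Could its length let CD45 in alongside them? That would have to cancel the benefit of trapping, which seems unlikely when CD2 and CD58 set the surrounding gap and many receptors are tethered. Even a modest number of persistently phosphorylated receptors can release calcium.

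Finally, calcium becomes fluorescence and a responder count. Dye leakage should affect both groups similarly, and ionomycin confirms that the cells can report.

I expect the anchored construct to give a much larger responding fraction, probably with earlier responses. The excluding construct should give few responders, at or below the untreated level and below the short Fab.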